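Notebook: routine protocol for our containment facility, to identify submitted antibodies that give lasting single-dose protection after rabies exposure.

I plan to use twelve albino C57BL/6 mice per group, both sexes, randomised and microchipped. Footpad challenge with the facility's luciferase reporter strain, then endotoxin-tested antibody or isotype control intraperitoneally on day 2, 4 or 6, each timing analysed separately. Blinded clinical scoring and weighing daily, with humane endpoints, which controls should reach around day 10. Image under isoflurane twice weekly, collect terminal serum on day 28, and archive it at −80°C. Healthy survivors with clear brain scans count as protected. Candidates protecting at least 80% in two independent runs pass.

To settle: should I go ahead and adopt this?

Lasting protection requires that infection does not resume once the antibody has gone. Controls reaching endpoints around day 10 make day 28 look generous, but they describe only untreated disease. By days 4 to 6, virus from the footpad may already be in the dorsal root ganglia or spinal cord, where circulating antibody has limited access. Treatment could slow that infection without clearing it, although results on late disease after antibody treatment differ between laboratories.

IgG half-life in mice is roughly one to two weeks, varying with the antibody. Day 28 falls only 22 to 26 days after dosing, so suppressive concentrations may remain. A mouse that would sicken in the second month could be killed while healthy and counted as protected. A second run would repeat the same error, and archived serum could not reveal what would have happened later.

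Clear brain scans offer only partial reassurance. Albino coats improve light transmission, but skull and tissue still obscure small foci, and a brain image does not exclude virus in the cord or ganglia. Reporter expression may also be lost during replication. Imaging is useful for following substantial infection, but a negative scan does not demonstrate clearance.

Other concerns carry less weight. Endotoxin testing and isotype controls address nonspecific immune stimulation, isoflurane exposure is shared across groups, and analysing each timing separately prevents early treatment successes from concealing late treatment failures.

Adopt the protocol with one change: extend survivor follow-up to roughly 90 days, or longer for antibodies with extended half-lives, keeping clinical monitoring and humane endpoints in place and moving terminal serum collection and the pass decision to that date. The frequency of late disease is uncertain, but it is fairly clear that stopping at day 28 risks passing antibodies that merely delay rabies.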